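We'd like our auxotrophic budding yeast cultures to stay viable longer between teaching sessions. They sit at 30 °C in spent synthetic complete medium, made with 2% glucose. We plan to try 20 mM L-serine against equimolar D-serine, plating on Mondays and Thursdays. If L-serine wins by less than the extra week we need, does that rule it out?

You want the gain over doing nothing, but your comparator is another treatment, and whatever it achieves comes off your estimate. In narcoleptic mice, merely implanting a brain cannula and infusing solvent can almost stop the attacks, possibly through stress, masking a drug's ability to suppress them. Your D-serine flasks could likewise hide enough of the gain to make you reject a supplement that meets your target.

Although D-serine cannot supply the cell's serine requirement, it prolongs survival in these conditions at 10–30 mM, by an unknown mechanism. The benefit is smaller than L-serine's and absent at 5 mM.

Include your ordinary, unsupplemented cultures, and try both isomers at 5, 20 and 30 mM. Apply your one-week criterion to L minus unsupplemented at each dose.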